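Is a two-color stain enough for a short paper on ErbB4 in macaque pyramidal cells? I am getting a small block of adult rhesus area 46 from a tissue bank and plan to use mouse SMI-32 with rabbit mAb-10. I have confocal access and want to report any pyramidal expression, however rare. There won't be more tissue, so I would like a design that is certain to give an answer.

Save sections for an independent marker, and collect stacks deep enough to trace cells. In area 46, SMI-32 picks up dendrites of some big multipolar ErbB4 neurons, so rare overlap alone won't support your claim.

Stain the spare sections using rabbit anti-neurogranin at 1:2000 plus mouse anti-ErbB4 mAb-77 at 3 µg/ml. In your original pairing, follow overlapping dendrites to the cell body and look for a pyramidal outline with one dominant apical dendrite.

No, this isn't guaranteed to settle things. Oblique cuts can disguise shape, neurogranin misses some principal cells, and the second pairing stains ErbB4 less strongly in a different set of cells. Check that the big neurons are still detectable. They are probably interneurons, though an excitatory identity remains possible. Adding third-host anti-GAD67 to a repeat of your original stain supports that interpretation if signal lies inside the soma, while a negative leaves it open.

Run both checks anyway. Describe cells as multipolar if neither points to pyramidal identity, declare disagreements unresolved, and publish "pyramidal" only with both in favor.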